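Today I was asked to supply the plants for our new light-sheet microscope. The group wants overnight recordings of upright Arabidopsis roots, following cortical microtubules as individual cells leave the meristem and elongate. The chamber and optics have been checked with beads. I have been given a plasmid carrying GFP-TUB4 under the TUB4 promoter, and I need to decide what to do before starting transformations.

My first concern is whether the GFP will be in microtubules at all. With wild-type TUB4, I should expect filaments in the shoot and a cytosolic glow in the root. A light sheet reduces bleaching and out-of-focus light, but it cannot reveal a polymer that has taken up hardly any label.

I could hunt through extra transformants, but this behaviour repeats from line to line. I could switch to 35S, but that compromises growth and survival, and I need roots that grow all night. The useful change is in the protein: alanine in place of Thr166 gives strong incorporation in roots. NEK6 phosphorylates that threonine in vitro, so avoiding phosphorylation is a plausible mechanism, though it has not been shown in plants.

I will work in this order.

1. I will make T166A and verify it by sequencing, counting from the tubulin's starting methionine and ignoring GFP. Aspartate at that position would just behave like wild type.
2. I will make sure the plasmid has GFP at the N-terminus of full-length TUB4 and about 1.5 kb of native promoter. An ordinary cDNA fusion will do.
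3. I will raise around ten independent lines, with the original plasmid as a control, and select for clear filaments and low background in the meristem and elongation zone.
4. I will score filaments crossed per unit length of a line spanning each cell, and match the peaks to an independent label. Immunostaining can settle whether a blank cell contains microtubules.
5. I will measure elongation, skewing and cell-file twisting beside untransformed plants, because the reports of normal growth are only qualitative.

That should cover recordings of array organization. If the group later wants shrinkage or catastrophe rates, I must first check them against a different marker. Questions about NEK6 or tubulin phosphorylation would also need another reporter, since mine removes a possible control site.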